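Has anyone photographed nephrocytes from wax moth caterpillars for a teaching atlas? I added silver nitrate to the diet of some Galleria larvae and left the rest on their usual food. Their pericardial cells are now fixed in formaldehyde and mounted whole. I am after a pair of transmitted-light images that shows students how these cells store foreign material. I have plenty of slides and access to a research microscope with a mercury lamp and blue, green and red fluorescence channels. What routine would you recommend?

Try using the DAPI channel as a developer before you take the transmitted-light pictures. Stored silver may be only straw-coloured, leaving your two panels looking much alike. With fixed fruit fly garland cells, around ten seconds of UV from a 100 W mercury lamp makes the inclusions lastingly brown, so protecting them from it can cost you contrast.

I can't promise the same in Galleria, and even in flies the improvement has not been quantified. Sacrifice one silver-fed slide, taking a picture beforehand and again once exposure totals 5, 10, 20 and 40 seconds. Use the earliest time after which nothing gets darker. If the granules were dark all along, you have little to gain.

For the atlas, let the lamp warm up, find your cells by transmitted light and open the DAPI shutter for that interval. Close it, then shoot a brightfield focus stack with camera settings chosen on a developed specimen. Give the ordinary-diet cells exactly the same exposure through the same optics. This matters especially in caterpillars, where melanin could be mistaken for browned silver. Put the UV time in the caption, since the shade reflects illumination as well as metal.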